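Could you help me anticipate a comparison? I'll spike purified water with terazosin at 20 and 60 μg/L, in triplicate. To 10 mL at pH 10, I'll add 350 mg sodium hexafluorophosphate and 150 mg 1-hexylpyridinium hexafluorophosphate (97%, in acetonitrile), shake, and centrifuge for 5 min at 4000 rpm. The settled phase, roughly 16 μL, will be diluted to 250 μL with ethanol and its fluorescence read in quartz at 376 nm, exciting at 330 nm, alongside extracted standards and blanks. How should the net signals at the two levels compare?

My first thought is that the ionic liquid enters the cell too, at about 6% by volume. The pyridinium ring absorbs mainly near 260 nm, but impurities in a 97% material could fluoresce under 330 nm excitation. Every tube gets the same amount, so the extracted blank removes that contribution. It would matter only if its variation rivalled the lower signal, which is unlikely with a strong fluorophore concentrated to as much as 0.8 mg/L.

Pyridinium could also quench terazosin. Being in vast, constant excess, however, it would remove the same fraction of light at both levels. Likewise, the salt fixes the phase volume, acetonitrile and ethanol affect both extracts equally, brief exposure to pH 10 should be harmless, and quartz is transparent here.

Could the response flatten at the higher level? That tube holds just 0.6 µg of drug in roughly 20 mg of ionic liquid, so saturation is implausible. The final solution is at most about 6 µM, giving an absorbance of a few hundredths per centimetre and an inner filter loss of a few percent at most.

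I expect the net signal at 60 µg/L to be about three times that at 20 µg/L.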